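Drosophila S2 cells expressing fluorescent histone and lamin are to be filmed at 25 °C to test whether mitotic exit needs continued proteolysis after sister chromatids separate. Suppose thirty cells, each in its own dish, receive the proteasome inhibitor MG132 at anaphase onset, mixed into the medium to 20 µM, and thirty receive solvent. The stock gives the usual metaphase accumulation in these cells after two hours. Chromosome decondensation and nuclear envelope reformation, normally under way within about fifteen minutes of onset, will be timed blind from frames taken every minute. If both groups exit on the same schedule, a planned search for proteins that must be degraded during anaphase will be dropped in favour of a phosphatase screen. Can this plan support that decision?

The decision would rest on seeing no difference, so let's think about what could make the groups look alike even if proteolysis matters. Could the timing be too coarse? With one-minute frames and thirty cells per group, a delay of several minutes in a fifteen-minute process ought to show. Separate dishes make the cells independent, solvent controls cover the disturbance of mixing, and blind scoring covers our expectations. Dosing at anaphase onset also avoids simply trapping cells in metaphase.

Is the drug active? The metaphase accumulation says so, but that's after two hours. We'd see much the same accumulation whether inhibition took two minutes or thirty to develop, and here that difference is everything. Mixing brings the medium to 20 µM promptly, but MG132 still has to enter the cell and occupy enough proteasomes to make degradation limiting. Partial inhibition may leave plenty of capacity.

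And how long do we really have? Less than fifteen minutes, because any required destruction must precede the events we're scoring. The APC/C is already active at anaphase onset, and its substrates can disappear within minutes. If a crucial protein goes in the first five and inhibition takes ten, the cell exits on schedule even though it needed that proteolysis. MG132 may well act fast enough, but nothing here shows that it does, and more cells wouldn't help.

Could we add it earlier? Then we'd risk blocking securin destruction and losing the anaphases we want to study. So we need to watch degradation itself under this dosing. Fluorescent cyclin B should serve, provided enough remains at onset to follow its fall in solvent controls. If MG132 halts that fall within a minute or two, with much of the signal remaining, normal exit becomes informative about degradation after that point. If the signal falls almost as usual, we haven't tested the hypothesis.

As it stands, then, a delay would be informative, but matching schedules wouldn't justify dropping the search. I'd first run that reporter check in a few cells, with the same addition at anaphase onset, and switch to the phosphatase screen only if degradation stops promptly and exit still runs on time.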